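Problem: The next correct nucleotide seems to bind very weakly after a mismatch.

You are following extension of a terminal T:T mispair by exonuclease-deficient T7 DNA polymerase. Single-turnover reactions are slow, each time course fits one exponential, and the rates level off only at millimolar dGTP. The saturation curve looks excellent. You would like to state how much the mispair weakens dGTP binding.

Likely cause: The midpoint, K½, may overstate the net Kd by severalfold to about tenfold, even if release far outpaces chemistry. A second, loosely bound nucleotide may speed incorporation while leaving the curve hyperbolic.

Remedy: Obtain the affinity from a binding experiment.

1. Combine enzyme carrying a functionally harmless fingers-domain fluorophore with excess dideoxy-terminated DNA. Titrate dGTP from far below K½, correct for dilution and inner-filter absorption, and fit the net Kd.
2. At constant free magnesium, fit stopped-flow rates to kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. Confirm kopen with a nucleotide trap, and compare Kground/(1 + kclose/kopen) with the titration.
3. Repeat the stopped-flow series with the 3′-OH primer, since the missing hydroxyl could account for some of the discrepancy.
4. Fit the fluorescence and matched quench data globally. Add a nucleotide-activated branch only if simpler schemes fail.

Reporting: List K½ and net Kd separately, with their primers. If you have only quench data, call the midpoint Km. The second site remains an inference from a single enzyme and mispair.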